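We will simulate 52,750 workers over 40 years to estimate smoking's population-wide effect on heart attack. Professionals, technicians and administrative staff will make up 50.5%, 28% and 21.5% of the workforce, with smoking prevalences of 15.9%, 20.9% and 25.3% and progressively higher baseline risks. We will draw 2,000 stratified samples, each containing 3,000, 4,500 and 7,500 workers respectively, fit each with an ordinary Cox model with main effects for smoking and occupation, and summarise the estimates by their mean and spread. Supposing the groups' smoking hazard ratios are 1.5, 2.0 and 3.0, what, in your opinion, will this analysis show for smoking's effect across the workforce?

Your samples will be 20% professionals, 30% technicians and 50% administrators, so the group most affected by smoking has more than twice its workforce share. Adjusting for occupation would handle this if smoking had one common hazard ratio. Here it only absorbs baseline differences, leaving the smoking coefficient to blend 1.5, 2.0 and 3.0 according to the information each group contributes.

As a rough check, weighting the log hazard ratios by numbers of smokers gives 2.0 for the workforce and 2.4 for the sample. Higher baseline risk among administrators pushes both upwards but leaves a gap. Averaging 2,000 samples cannot cancel it, because all share the same imbalance.

Expect estimates clustered around roughly 2.5 to 2.7, overstating the workforce value by about 15–20%, with the exact figures depending on your baseline hazards. Fit the same model to all 52,750 workers as your benchmark, then use sampling weights of about 8.88, 3.28 and 1.51, respectively, with design-based standard errors. That should approximately recover the benchmark. Also report occupation-specific effects from an interaction model, since any single hazard ratio conceals a twofold range.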